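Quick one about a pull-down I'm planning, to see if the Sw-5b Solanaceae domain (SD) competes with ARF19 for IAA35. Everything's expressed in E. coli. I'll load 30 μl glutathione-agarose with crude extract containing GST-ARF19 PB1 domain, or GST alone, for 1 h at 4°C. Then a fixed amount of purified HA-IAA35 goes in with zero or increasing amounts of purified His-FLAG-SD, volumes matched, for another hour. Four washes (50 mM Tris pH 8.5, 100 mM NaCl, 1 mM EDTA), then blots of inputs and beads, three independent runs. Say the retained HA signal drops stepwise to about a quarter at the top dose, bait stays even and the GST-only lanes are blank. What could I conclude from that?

Even bait and blank GST lanes exclude bait loss and background binding, but neither reveals what the added SD preparation does. One possibility is that its tags or sheer bulk displace IAA35. That would require a nonspecific effect large enough to remove three quarters of the binding. His and FLAG tags have no appreciable affinity for glutathione or PB1 domains, and ordinary pull-down concentrations are far too low for crowding, so this is unlikely. Topping up with SD storage buffer and including an unrelated, similarly tagged protein at the top dose would confirm it.

The more relevant blind spot is where SD binds. It could sequester IAA35 in solution or occupy the ARF19 PB1 domain, and either would give the same falling HA signal.

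The supported conclusion is that SD interferes, dose-dependently, with IAA35 binding to the ARF19 PB1 domain in vitro, without needing other plant proteins. That is consistent with the proposed competition, although it does not establish a shared binding site or competition in plants. To show that IAA35 is the contested partner, probe the beads for FLAG, including a lane without IAA35, and test SD binding to IAA35 directly.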